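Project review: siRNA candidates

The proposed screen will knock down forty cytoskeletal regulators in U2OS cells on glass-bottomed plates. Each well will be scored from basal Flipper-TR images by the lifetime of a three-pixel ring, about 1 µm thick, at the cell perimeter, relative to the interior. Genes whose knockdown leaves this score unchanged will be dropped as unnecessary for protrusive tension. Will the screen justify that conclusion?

The ring samples a 1–2 µm high-lifetime rim found even at retracting U2OS edges. An unchanged score therefore cannot justify dropping a gene.

1. Profile at least 10 µm inward, because protrusions show a roughly linear decline over that distance.
2. Fit beyond 2 µm, to keep the rim out of the score.
3. Include retracting edges, to test whether the slope is linked to protrusion.
4. Measure still-spread cells after 30 min in 1 µM latrunculin A, to test actin dependence.
5. Once those checks pass, rank knockdowns by their change in slope.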